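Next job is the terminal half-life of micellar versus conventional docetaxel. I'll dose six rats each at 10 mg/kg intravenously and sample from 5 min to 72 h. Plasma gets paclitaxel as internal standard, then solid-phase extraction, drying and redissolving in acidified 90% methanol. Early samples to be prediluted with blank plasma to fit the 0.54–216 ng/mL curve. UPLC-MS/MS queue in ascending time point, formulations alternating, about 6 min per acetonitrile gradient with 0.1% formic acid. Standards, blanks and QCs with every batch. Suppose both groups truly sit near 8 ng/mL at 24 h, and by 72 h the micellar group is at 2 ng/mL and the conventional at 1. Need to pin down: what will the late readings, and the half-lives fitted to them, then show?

Over the 48 hours from 24 to 72 h, a fall from 8 to 2 ng/mL is two halvings, and a fall to 1 is three. A constant proportional error cancels from these slopes, whereas an additive or time-dependent error does not.

Carryover is additive and could flatten the tails. However, ascending order places each late sample after one of similar concentration. Even a generous 1% carryover from an 8 ng/mL neighbour adds only 0.08 ng/mL, and alternating the 72 h samples adds just 0.01 to 0.02. A top standard immediately beforehand would matter more, since 0.1% of 216 is about 0.2 ng/mL, but that would affect an isolated injection, and placing a batch blank there both reveals and absorbs it.

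Study samples also differ from calibrators in containing formulation excipients, whose ion suppression paclitaxel might not match exactly. Erasing the difference would require a twofold relative bias developing between 24 and 72 h. By then polysorbate 80 should be largely gone and residual micelle material low, while the excipient-rich early samples are diluted and lie outside the terminal fit.

The late readings should therefore be close to the truth: about 8 ng/mL in both groups at 24 h, then 2 and 1 at 72 h, all above the 0.54 ng/mL limit. Fits over that interval should give roughly 24 h for micellar and 16 h for conventional docetaxel, with some scatter at the lowest concentrations but the approximately 1.5-fold difference preserved.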